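A probe counts only the sites it can reach. I read that amyloid-beta mixed with an amphipol polymer can form plentiful fibrils while the dye thioflavin T barely brightens. The polymer possibly covers the dye's binding grooves, so aggregation looks inhibited.

Likewise, proteins with a lipid anchor normally move into a detergent layer, but aggregated ones partly stay in the water and seem anchorless, probably because the lipid is buried. In both cases, concealment passes for absence.

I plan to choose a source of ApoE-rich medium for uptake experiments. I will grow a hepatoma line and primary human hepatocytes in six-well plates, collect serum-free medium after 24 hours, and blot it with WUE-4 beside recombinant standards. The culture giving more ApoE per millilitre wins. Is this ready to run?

Not yet, since I am trusting one binding site across two sources, and whichever covers it more will look poorer. My antibody corresponds to the dye, and sialic acid on ApoE to the coating, although obstruction of its site is unproven. Hepatoma cells can secrete sialylated ApoE constitutively, so I might reject the richer source.

WUE-4 under-detects sialylated ApoE even after SDS-PAGE, so unfolding, which helps the anchored proteins, won't help me. Nor will standards. Before adding SDS, I will split each medium, incubate with neuraminidase or buffer alone for an hour at 37°C, and run the pairs together. Once further digestion adds no signal, I will choose using the digested lanes.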